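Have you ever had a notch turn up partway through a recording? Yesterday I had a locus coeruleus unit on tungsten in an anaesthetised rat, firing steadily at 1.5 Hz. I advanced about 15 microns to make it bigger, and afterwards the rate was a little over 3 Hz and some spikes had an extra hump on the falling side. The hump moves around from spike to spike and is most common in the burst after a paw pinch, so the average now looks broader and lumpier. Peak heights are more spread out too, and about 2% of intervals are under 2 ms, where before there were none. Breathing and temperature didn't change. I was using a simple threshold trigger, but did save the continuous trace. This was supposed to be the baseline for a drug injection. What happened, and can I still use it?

You most likely picked up a second cell. Coeruleus neighbours fire together after a pinch, so overlapping spikes explain the wandering hump, while two units explain the doubled rate and short intervals. Injury is less likely, and usually brings shrinking spikes and unstable firing.

The threshold counts aren't usable as a single-unit baseline, but you may recover one:

- Re-sort the continuous trace with a template from before the advance, allowing for amplitude changes. Subtraction should reveal a second waveform.
- Keep the original unit if it returns to about 1.5 Hz with a clean refractory period, treating pinch counts cautiously.
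- If they won't separate, report multiunit activity against the post-advance baseline.

Next time, back off until isolation returns and record five to ten stable minutes before injecting.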